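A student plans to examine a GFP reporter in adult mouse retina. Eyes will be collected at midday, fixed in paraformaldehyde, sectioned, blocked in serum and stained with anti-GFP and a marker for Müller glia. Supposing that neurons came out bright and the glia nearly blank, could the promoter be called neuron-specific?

The claim would infer absence from poor binding in a chemically treated specimen, yet a shielded target also binds poorly. Amyloid fibrils grown with an amphipol polymer can barely light up their reporter dye, possibly because the polymer coats them. Fixation might similarly shield retinal GFP from antibody, making a broadly active promoter seem selective.

In aldehyde-fixed brain, expressing astrocytes can stain weakly despite bright neurons, probably from masking. Whether Müller glia do so needs checking. The student should heat sections before blocking, using 0.1 M Tris, pH 8.0, with 50 mM glycine for 15 minutes at 80°C, and compare unheated neighbours at matched settings. Glial labelling that emerges with heat, and is absent from heated transgene-negative retina, would overturn the claim of specificity.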